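Glutamate-receptor blockers are applied to isolated retina to cut off rod and cone signals, so that other light responses can be studied. The usual mixture can leave some signalling intact, probably because one receptor type partly escapes. What persists under any blocker may therefore be the very process supposedly excluded.

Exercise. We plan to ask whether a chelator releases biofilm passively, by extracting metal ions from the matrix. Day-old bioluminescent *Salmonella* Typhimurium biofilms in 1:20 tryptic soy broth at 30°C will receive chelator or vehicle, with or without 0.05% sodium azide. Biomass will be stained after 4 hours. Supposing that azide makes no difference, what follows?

Solution. The design argues by elimination from an unverified block, and a process that is merely weakened can still deliver its effect. Azide is our drug mixture, and bacterial metabolism is our surviving retinal pathway. At this preservative concentration the cells can probably still respond, so active departure could be misread as passive release. Nothing follows about mechanism.

The retina calls for an additional drug, whereas these biofilms need far more of the same one, about 6% (w/v) for 2 hours. Find the dose by reading luminescence every 15 minutes across 0.5–10%, then keep it present alongside the chelator. Azide is highly toxic, so weigh it in a hood and remove it before acid is used. Verify that it leaves biomass attached. Release with luminescence at background would suggest passive action, while release that returns only after washout would implicate active cells.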